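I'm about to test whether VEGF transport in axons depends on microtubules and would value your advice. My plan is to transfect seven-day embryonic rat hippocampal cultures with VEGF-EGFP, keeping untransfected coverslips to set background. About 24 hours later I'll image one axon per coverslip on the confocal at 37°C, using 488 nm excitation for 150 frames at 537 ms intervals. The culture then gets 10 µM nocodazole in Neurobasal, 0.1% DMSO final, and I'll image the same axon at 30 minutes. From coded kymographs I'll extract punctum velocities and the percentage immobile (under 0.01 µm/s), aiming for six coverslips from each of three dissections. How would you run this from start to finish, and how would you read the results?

Let's follow the neuron. It gets about 80 seconds of blue light, a solution change and a half-hour wait. Could that stall vesicles without nocodazole? At low laser power, one short movie and 0.1% DMSO rarely do much, so they are unlikely to mimic a large effect. A few vehicle coverslips per dissection, handled identically, will confirm that.

The wait matters more if we neglect the medium. Neurobasal turns alkaline in room air, and evaporation concentrates it. We avoid both with humidified 5% CO2 at 37°C, and by adding the drug in the culture's own warm medium.

Next, what happens to the tracks? Nocodazole removes labile microtubules within minutes, but axons also contain stable ones that can last hours. These young neurons should lose enough polymer to impair transport, although some runs will probably survive.

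To run it, we set background on untransfected coverslips, choose a modestly expressing, smooth axon, and note which way the soma lies. We let it settle, record the baseline, add drug gently, and keep the laser off until we repeat the same segment with identical settings at 30 minutes. We check for beading, then fix, extract soluble tubulin in parallel coverslips before their fixation, and compare tubulin staining with vehicle. On drift-corrected, coded kymographs, our immobility cutoff corresponds to about 0.8 µm over the movie. We score the immobile percentage and the anterograde and retrograde velocities of moving puncta separately, then compare paired changes per axon, accounting for dissection.

We should expect more immobile puncta and slower or shorter runs after nocodazole, with little change in vehicle. That supports microtubule-dependent transport of VEGF-EGFP, and residual movement is consistent with surviving stable tracks. If nothing changes and microtubules remain, we need longer treatment before inferring independence.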